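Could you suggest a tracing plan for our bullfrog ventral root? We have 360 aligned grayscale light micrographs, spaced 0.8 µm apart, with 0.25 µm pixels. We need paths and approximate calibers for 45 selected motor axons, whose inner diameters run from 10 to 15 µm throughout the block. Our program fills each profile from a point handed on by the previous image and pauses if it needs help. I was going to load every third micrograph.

Most people would start with every third image, as you propose, and that is reasonable here. Skipping backfires when many axons are under about 4 µm inside. Their interiors span so few pixels that slight wandering or misalignment makes the transferred point miss, and the added failures outweigh the steps saved.

Your narrowest axon, however, is 10 µm across, which is 40 pixels. A central point has about 20 pixels of interior on every side, so you have none of the tiny targets that cause the trouble.

Load the 120 images at 2.4 µm spacing and leave them in grayscale. Place a point near the middle of each axon, propagate it through the series, and fix any pauses as they come. Convert the filled areas to diameters with d = 2√(area/π). As in any tracing job, look over the finished paths for jumps, sudden changes in area, and fills that follow a pale space between sheaths. The unused micrographs are there if a particular passage is hard to read.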